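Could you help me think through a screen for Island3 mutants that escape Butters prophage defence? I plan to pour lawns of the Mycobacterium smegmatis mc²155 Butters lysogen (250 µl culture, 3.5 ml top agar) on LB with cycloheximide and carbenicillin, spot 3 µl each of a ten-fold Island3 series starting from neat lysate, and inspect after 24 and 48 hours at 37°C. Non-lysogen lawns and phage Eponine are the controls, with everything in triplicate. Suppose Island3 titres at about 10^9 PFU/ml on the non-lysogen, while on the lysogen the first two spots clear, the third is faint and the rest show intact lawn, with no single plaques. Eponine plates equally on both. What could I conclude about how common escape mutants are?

Consider what a lysogen cell meets as your drop soaks in. Roughly a million cells might lie under each spot, and the first four spots deliver 3 × 10⁶, 3 × 10⁵, 3 × 10⁴ and 3 × 10³ PFU. Under the neat drop, most cells are probably hit before they can divide. Even if the defence prevents a normal burst, they may die through abortive infection or damage from multiple infections. In the next spots, a little leaky replication could extend the killing. Clearing that fades on dilution without resolving into plaques fits this much better than abundant escape mutants.

Now follow an escape mutant landing in one of those clear spots. It infects a cell and releases progeny a few hours later, but its neighbours are already dying. It has few hosts and no lawn against which to show a plaque. The two spots holding 99% of your phage are therefore unreadable, and the third is doubtful. Eponine shows that the lysogen supports plaques, but cannot reveal this masking.

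A mutant on intact lawn could also grow too slowly to show by 48 hours. That is a smaller concern, since a vigorous escaper should be visible by then, and a few more days of incubation would cover it.

You could conclude that the lysogen strongly restricts Island3, but only that escape mutants are not very common. The intact spots test about 10⁴ PFU across triplicates, giving a 95% upper limit of roughly 3 × 10⁻⁴, or 3 × 10⁻⁵ if plaques would be visible in the faint spots. Mutants at one in a million would be missed, although your lysate would hold a thousand per ml. To find them, spread about 10⁵, 10⁶ and 10⁷ PFU through whole lysogen lawns, scale up the highest dose that leaves a healthy lawn, and purify and retest any plaques on both hosts.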